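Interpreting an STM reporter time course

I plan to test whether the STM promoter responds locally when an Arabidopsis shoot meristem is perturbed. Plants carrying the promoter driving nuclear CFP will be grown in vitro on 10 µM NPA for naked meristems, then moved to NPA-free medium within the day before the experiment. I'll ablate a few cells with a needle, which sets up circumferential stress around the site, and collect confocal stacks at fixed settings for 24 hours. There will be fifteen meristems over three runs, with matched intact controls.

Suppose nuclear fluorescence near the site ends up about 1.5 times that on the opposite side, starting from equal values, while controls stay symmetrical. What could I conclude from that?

The two sides start equal and share their NPA history and imaging, while intact controls stay symmetrical, so the asymmetry follows from the ablation. A needle also releases wound signals such as jasmonate. That would matter for a claim that stress alone is the trigger, but you are asking whether the promoter responds locally, and either route would be a local response.

Provided the ratio is consistent across runs and your fixed-setting stacks show the near side brightening, you can conclude that ablation locally increases STM promoter activity, giving about 50% more reporter signal than on the opposite side within 24 hours. This is consistent with a mechanical response, without identifying the signal.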